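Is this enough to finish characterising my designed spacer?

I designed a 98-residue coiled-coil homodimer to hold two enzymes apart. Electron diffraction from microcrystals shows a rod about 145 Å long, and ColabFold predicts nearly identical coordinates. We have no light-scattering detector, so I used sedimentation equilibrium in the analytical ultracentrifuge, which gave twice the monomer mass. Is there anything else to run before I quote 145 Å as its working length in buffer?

Most people would repeat the centrifuge run at more speeds, but equilibrium data only weigh the particle. If each chain doubled back, you would have a stubby four-helix dimer of identical mass. ColabFold cannot settle this, because rival packings have similar energies, and software and lattice can favour the same one while buffer favours another.

Send the sample for small-angle X-ray scattering with inline size exclusion (SEC-SAXS), at a concentration where the dimer dominates. Take the length from the maximum dimension of the distance distribution, P(r). Then plot ln[qI(q)] against q², with I the intensity and q the scattering vector magnitude. The cross-sectional radius is Rc = √(−2 × slope), using the linear stretch with qRc below about 1.3.

Your intended spacer should be near 145 Å long, with Rc around 8–9 Å. Roughly half that length with Rc of 10–14 Å points to paired hairpins. Those radii are empirical guides, so also fit complete models of both shapes to the whole curve. Measure the spacer without the enzymes attached, since globular domains invalidate the guides.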